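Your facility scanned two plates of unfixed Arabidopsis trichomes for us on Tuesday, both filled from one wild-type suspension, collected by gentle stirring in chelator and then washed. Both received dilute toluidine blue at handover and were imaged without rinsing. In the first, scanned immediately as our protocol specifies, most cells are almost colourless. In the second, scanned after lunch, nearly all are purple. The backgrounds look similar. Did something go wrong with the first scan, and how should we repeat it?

The first scan was most likely fine, just too early. Gently stirred trichomes should get about an hour in toluidine blue, probably because their undamaged walls admit it slowly, so early paleness doesn't mean the chelator removed their pectin. The second plate simply had hours longer in the dye. The backgrounds match because both plates still held plenty of free dye.

To confirm, ask us to scan one fresh plate at the same positions every 15 minutes for three hours, covered between scans. The same cells should gradually turn purple. Choose a time where the colour levels off, and write that into your protocol in place of "immediately". If you're studying permeability, choose a point partway up instead.

For subsequent runs, bring the dye separately so we can stagger additions and give every well the same interval. If the wait is impractical, stain for that interval in your lab and rinse just before handover.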